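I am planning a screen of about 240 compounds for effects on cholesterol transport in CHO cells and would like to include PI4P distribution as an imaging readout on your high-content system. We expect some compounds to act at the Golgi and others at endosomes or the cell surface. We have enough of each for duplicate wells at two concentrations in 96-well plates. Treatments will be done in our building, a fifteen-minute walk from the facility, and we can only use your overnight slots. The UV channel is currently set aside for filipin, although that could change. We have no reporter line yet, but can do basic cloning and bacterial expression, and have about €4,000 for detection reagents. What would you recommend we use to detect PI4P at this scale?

I'd use bacterially expressed, dye-labelled SNAP-P4C (plasmid from Addgene), well within budget. Unlike antibodies, it stains Golgi, endosomal and surface PI4P together with one detergent.

- Fix in your building with warm 4% formaldehyde and 0.2% glutaraldehyde for 20 minutes, so overnight imaging won't affect treatment times.
- Quench, then stain on ice for 45 to 60 minutes with 500 nM probe, 0.5% saponin and 5% BSA in PIPES buffer. Wash cold and post-fix in 2% formaldehyde.
- Add filipin just before imaging, with a far-red nuclear stain.
- Plan twelve plates, each with 16 control wells covering DMSO, PIK-93, GSK-A1, OSW-1 and U18666A.

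CHO cells in plates may need adjustments, so pilot one plate with compartment markers, checking that all three pools last overnight. Saponin binds cholesterol and glutaraldehyde autofluoresces, so compare filipin against formaldehyde-only wells.

If filipin suffers and you need it, make a stable GFP-2xP4M line instead, allowing four to six weeks. Sort for low expression, since excess reporter perturbs PI4P, fix with 4% formaldehyde for 15 minutes without detergent, and check against the live pattern.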